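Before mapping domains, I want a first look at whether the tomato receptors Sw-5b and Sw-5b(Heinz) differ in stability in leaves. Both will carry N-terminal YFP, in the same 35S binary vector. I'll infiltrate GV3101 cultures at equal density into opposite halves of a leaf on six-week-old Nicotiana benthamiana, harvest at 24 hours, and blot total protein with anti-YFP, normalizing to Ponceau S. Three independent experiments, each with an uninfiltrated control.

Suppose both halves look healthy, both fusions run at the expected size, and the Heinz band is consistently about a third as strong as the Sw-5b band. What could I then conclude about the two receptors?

A band at 24 hours reflects how much protein was made as well as how much was lost, so I first wonder whether the Heinz construct simply yields less mRNA. To explain the whole result, it would need a roughly threefold deficit in every experiment. These are closely related coding sequences with the same promoter, untranslated regions and terminator, and the N-terminal YFP gives them the same translation start. The strain, density and leaf are matched, and 24 hours is early for strong silencing. A sequence difference could affect splicing or transcript decay, or one Agrobacterium clone could deliver poorly, but nothing here points to an effect that large.

I also consider whether one receptor is weakly autoactive and suppresses its own accumulation as cells begin to die. Healthy tissue at 24 hours doesn't exclude that, but with no elicitor, an early harvest and full-length bands, it seems an unlikely source of a threefold gap.

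I would conclude that YFP-Sw-5b(Heinz) accumulates to about a third of the level of YFP-Sw-5b under these conditions. Lower stability is a reasonable working explanation, and the result is enough to justify mapping domains. It doesn't measure degradation or imply a threefold shorter half-life. Before stating that Heinz turns over faster, I would compare transcripts by RT-qPCR on the shared YFP sequence, using DNase-treated RNA, and follow both proteins in a cycloheximide chase.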